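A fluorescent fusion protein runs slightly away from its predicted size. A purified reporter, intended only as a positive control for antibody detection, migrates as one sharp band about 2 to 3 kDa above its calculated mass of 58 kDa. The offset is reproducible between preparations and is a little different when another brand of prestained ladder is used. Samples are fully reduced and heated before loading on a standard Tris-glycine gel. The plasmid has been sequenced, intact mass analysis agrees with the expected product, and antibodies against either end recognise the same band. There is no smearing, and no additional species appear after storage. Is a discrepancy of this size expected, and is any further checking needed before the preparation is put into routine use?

Yes, a discrepancy of this size is expected, and no further checking is needed. An offset of 2 to 3 kDa at 58 kDa is about 3 to 5%, within the usual 5 to 10% accuracy of SDS-PAGE. Migration depends on SDS binding, charge and residual structure as well as mass. Prestained markers are themselves approximate because the attached dyes alter their mobility, which explains the difference between brands. The intact mass is the decisive measurement, and the sequencing and detection of both ends agree with it.

To put the preparation into routine use:

1. Record both the calculated mass and the apparent size of about 60 to 61 kDa, along with the gel and ladder used, so nobody later mistakes the offset for a fault.
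2. Choose a loading that gives a clear, unsaturated band. Around 1 to 10 ng per lane is a reasonable starting range for a western.
3. Freeze single-use aliquots at −80 °C and dilute just before use, since very dilute protein sticks to tubes.

Where space allows, leave an empty lane beside the control so that spillover cannot be mistaken for a weak positive sample.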